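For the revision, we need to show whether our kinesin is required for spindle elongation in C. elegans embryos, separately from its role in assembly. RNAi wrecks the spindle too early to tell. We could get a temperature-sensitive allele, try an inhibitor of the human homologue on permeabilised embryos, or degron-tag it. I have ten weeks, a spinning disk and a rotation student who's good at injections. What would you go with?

I'd go with the temperature-sensitive allele, provided it already exists and is fast acting. You need to remove function in the minute or two between assembly and anaphase, and a good allele can do that within seconds to a minute. Auxin degradation usually takes tens of minutes, so it would probably reproduce your RNAi result. The inhibitor may not recognise the worm protein, and you'd have to establish both specificity and permeabilisation.

Order the strain now, and have your student cross in tubulin and histone markers, or tag them by CRISPR. Allow three to four weeks at 15 °C. Meanwhile, test the unmarked strain by DIC, since many alleles are only sensitive through slow effects on folding or synthesis. Shift embryos to 26 °C shortly before envelope breakdown. If you get the RNAi assembly phenotype within minutes, the allele is promising, and progressively later shifts will show how fast it acts.

For the experiment, keep embryos at 15 to 16 °C throughout dissection and assembly, then shift to 25 to 26 °C at metaphase. Borrow a fast fluidic temperature stage such as a CherryTemp if you can, because a stage incubator is too slow. Check the temperature at the sample, as an oil objective is a substantial heat sink.

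Image every five seconds and measure pole separation aligned to anaphase onset, in 10 to 15 embryos per condition. Include unshifted mutants and identically shifted wild type, since warming itself speeds elongation. Show that spindles were normal before the shift. Cortical pulling drives much of elongation in the first division, so a midzone motor may act as a brake, and gpr-1/2 RNAi can expose a contribution that pulling masks.

Decide by week three. If the allele is slow, try the inhibitor on perm-1 RNAi embryos, proceeding only if early addition mimics your kinesin RNAi. If both fail, narrow the claim and explain to the editor why the two roles couldn't be separated.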